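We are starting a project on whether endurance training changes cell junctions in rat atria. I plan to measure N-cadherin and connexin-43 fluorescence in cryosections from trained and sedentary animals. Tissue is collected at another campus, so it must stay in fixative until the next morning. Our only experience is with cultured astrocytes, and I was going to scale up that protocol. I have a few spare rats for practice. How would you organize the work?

Junctional fluorescence arises when antibodies reach epitopes that fixation has left accessible, so brightness reflects preparation as well as protein abundance. Long paraformaldehyde (PFA) fixation can obscure those epitopes. Glyoxal is a useful alternative, but versions for cultured cells carry acetic acid, which can lower N-cadherin signal-to-noise severalfold in mouse heart. Strongly acidified brain versions shrink the muscle too. The evidence is modest and comes from mice, so use your spare rats to verify the choice.

1. Make additive-free 3% glyoxal your lead candidate. The stock needed equals final volume × 3 ÷ stock percentage, so 400 mL takes 30 mL of 40% glyoxal and 370 mL PBS. Refrigerate it at 4°C in darkness and use it within a month.
2. Prepare two test versions, one containing 0.8% acetic acid and one containing 20% ethanol. Write down each pH, since acidity and acetate effects have not been distinguished.
3. Add 4% PFA controls fixed for 15 minutes and overnight. The short one shows what PFA can really achieve.
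4. Clear the blood with PBS through the left ventricle, then perfuse fixative. Except for the short control, keep tissue immersed at 4°C until morning.
5. Rinse, cryoprotect overnight in 15% sucrose and again in 30%, then freeze and cut.
6. Treat sections for one hour with PBS containing 0.5% Triton X-100 and 0.2% Tween-20. Block and stain them together.
7. Draw lines across junctions and divide peak intensity by valley intensity. If the acid version only matches overnight PFA, judge glyoxal by the plain version.
8. Confirm that the two proteins are neighbors rather than fully superimposed, examine eosin sections for separated fibers, and measure fading with depth if sections are thick.

Keep an additive only if it clearly helps, then use one fixative for every trained and sedentary animal.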